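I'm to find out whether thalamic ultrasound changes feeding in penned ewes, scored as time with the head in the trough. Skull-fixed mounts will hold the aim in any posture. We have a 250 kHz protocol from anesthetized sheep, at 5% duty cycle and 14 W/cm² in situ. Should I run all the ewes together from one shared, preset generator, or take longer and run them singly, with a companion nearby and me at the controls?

People will ask whether the beam drifts when a ewe lowers her head, but the fixed mounts take care of that.

The larger issue is measuring voluntary behavior with a dose established where there was no behavior at all. Whatever is distracting about a treatment stays invisible until the subject can attend to it, and then it can interrupt almost any task.

A ewe that pulls out of the trough because the sonication disturbs her would be scored as feeding less. With one preset output, I could get a convincing group effect and wrongly credit the thalamus.

I'll run them singly, because most awake sheep shake their heads or move suddenly at this harmless-looking intensity, for unknown reasons, and tolerance differs between individuals. Each will have ten-second tests at decreasing intensity until she remains undisturbed, probably near 5 W/cm², about a third of the preset. Motor suppression is detectable there, though an effect on feeding remains to be shown. I'll then randomize thalamic, off-target and no-ultrasound meals, using her own intensity for both kinds of sonication.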